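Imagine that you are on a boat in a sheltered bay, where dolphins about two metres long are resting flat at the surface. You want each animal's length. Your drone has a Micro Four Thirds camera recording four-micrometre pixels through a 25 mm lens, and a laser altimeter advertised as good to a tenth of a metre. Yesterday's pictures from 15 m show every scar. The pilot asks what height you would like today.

Tell her 45 m. We get length by multiplying pixel count by pixel pitch and height, then dividing by focal length. If height is two percent wrong, so is length, however lovely the picture. And because aircraft tilt and lasers misread water, your effective height error may be around 0.35 m.

Now do the arithmetic. At 15 m, height contributes 2.3%, while a two-pixel marking error contributes a quarter of a percent. At 45 m, each contributes about three quarters of a percent, and they combine in quadrature to just over one. You have halved the scatter, and the average should barely move.

The best height is where those contributions match, H = √(Lfs/(kp)). Here L is body length, f is focal length, s is height error, k is marking error in pixels and p is pixel pitch. Working in metres, we get 47. Believe the advertisement and you get 25.

Our value of s is inferred from limited evidence, so estimate yours from separate hovers over known lengths at several heights. And don't count on the same gain when animals arch as they surface.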